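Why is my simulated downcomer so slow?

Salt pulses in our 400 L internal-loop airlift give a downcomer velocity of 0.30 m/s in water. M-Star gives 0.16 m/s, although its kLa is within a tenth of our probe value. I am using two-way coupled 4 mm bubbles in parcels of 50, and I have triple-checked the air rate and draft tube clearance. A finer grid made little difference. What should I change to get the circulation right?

Set the third-law coupling exponent to 1 and rerun. The liquid receives N^n times a single bubble's force from each parcel of N, and M-Star has shipped with n = 0.5. If your version does too, each parcel carries the gas of 50 bubbles with the push of about seven. That costs around half the velocity, which fits your shortfall. Your kLa looks fine because weak circulation keeps bubbles in the vessel, preserving interfacial area.

In a pilot vessel, full coupling should bring velocity back to what individual bubbles would give, and 50 per parcel is a reasonable starting size. Confirm this with an N = 1 reference, judging averaged velocity, holdup and kLa each on its own. Then return to your salt pulses and measure holdup too.

If you later model a plant vessel, n = 1 may produce an unstable surface or gas fractions above one. In that event, try 0.9, run several parcel sizes and fit U = U₁N^β to the mean velocities. U₁ estimates the individual-bubble velocity, but the fit can be poorly constrained, so check it against measured circulation.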